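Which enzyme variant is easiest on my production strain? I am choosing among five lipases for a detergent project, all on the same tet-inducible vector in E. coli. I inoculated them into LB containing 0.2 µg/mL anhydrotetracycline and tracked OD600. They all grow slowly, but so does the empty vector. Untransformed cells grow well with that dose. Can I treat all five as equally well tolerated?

You cannot tell yet. Exposure to anhydrotetracycline from the beginning can hamper empty-vector cells while sparing untransformed ones, and that shared slowdown may bury differences between your lipases. Regrow everything in triplicate to OD600 0.5, and only then split into inducer and solvent. Count doublings over the next two hours as log2(final OD / starting OD), and see which variants lose more upon induction than the vector does. This density is not proven for every host, so confirm that the empty vector now loses none, lowering or delaying the dose if necessary.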